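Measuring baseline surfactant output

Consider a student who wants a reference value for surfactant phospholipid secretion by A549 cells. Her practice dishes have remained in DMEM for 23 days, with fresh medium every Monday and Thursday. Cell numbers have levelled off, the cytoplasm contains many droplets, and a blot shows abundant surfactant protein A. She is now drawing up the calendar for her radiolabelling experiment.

She should start fresh dishes and harvest after one week. Although her older cells look differentiated, those features accompany falling respiration and substantial cell death. Secretion relative to protein is greatest near day 7, while phosphatidylglycerol synthesis dwindles to almost nothing by about day 25.

She should plate 3,000 cells per square centimetre and supply 0.5 µCi/mL carbon-14 acetate without serum from day 5 to day 7. Total lipid counts in the medium divided by cell protein give her reference value. Because the optimum is only approximately known, additional harvests on days 4 and 10 are worthwhile.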